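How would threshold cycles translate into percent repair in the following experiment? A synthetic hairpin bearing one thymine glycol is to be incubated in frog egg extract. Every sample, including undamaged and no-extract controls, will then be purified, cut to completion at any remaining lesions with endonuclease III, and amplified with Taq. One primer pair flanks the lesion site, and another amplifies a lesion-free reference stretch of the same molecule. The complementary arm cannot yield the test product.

The complete digestion before PCR settles the design, because every unrepaired template arrives severed between the primers.

Let r be the repaired fraction, and let b be the signal from an unrepaired molecule relative to a sound one. The sample's relative signal is then f = r + b(1 − r).

With doubling each cycle, halving the usable template delays the threshold cycle, Ct, by one. Taking ΔCt = Ct(test) − Ct(reference) cancels differences in DNA recovery. Subtracting the undamaged control's ΔCt gives ΔΔCt, so f = 2^(−ΔΔCt). Rearranging the first equation gives r = (f − b)/(1 − b), where b is the f of damaged hairpin that saw no extract.

When thymine glycol remains in an unbroken hairpin, Taq copies through it often enough to make b troublesome. That is the reason for laying a primer over the lesion and ending it one base beyond. Here Taq has no continuous strand to copy, so b is near zero and r is approximately f. Keep the flanking primers and report 100 × 2^(−ΔΔCt) as percent repair.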